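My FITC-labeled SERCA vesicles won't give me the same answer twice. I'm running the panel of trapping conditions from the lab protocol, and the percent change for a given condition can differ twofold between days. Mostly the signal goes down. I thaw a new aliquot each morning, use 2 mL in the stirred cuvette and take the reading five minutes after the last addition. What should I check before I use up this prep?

My best bet is that pH and free calcium vary, changing both fluorescein's brightness and SERCA's starting state. Calcium binding to EGTA releases protons, so use 50 mM MOPS at pH 7.0, neutralize those stocks, and check the pH after a mock run without protein.

Next, record one continuous trace at 25 °C, since fluoride and vanadate trapping can take over five minutes. Read at the plateau, keeping the addition order fixed. Run a matched buffer addition too, because dilution and bleaching both lower the signal.

Each morning, test the aliquot with 50 µM calcium followed by 2 mM EGTA. If that small response varies, suspect the aliquots, and thaw quickly and resuspend thoroughly. If scatter persists, pool a few and run the whole panel in one day.

If your panel includes aluminum fluoride, it may quench FITC nonspecifically. Try the complete mix on free dye and denatured labeled vesicles at matched pH, and drop that condition if either dims.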